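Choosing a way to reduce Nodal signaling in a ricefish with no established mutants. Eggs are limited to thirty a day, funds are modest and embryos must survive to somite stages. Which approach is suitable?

I would use SB-505124, an inhibitor of the Nodal receptors ALK4/5/7. It is cheap, needs no injections or sequence information, and lets you adjust severity so that embryos reach somite stages.

Make a 10 mM stock in DMSO and freeze aliquots. Split each day's eggs between 7.5 µM (enough for medaka), 15 µM, 30 µM and a control, all at 0.5% DMSO, and repeat over three days. Remove the filaments, treat in the dark from early blastula to late gastrula, then wash. Don't start sooner, since medaka dosed before blastula can disintegrate and your species may too. Choose the lowest dose giving close-set or fused eyes.

If nothing happens, leave the drug in, try 50 µM or A-83-01, and check whether the chorion limits entry. Both drugs also block Activin and TGF-beta signaling, so F0 CRISPR is better for testing a particular Nodal gene, although it costs more eggs.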